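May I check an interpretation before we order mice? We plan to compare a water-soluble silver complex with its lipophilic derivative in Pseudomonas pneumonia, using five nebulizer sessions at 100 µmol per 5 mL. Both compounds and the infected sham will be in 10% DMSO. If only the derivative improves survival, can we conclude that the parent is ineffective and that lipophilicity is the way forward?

The parent would be judged only in the company of something it doesn't need. Failure in that setting can come from the pairing, even if the rival has the same company and the added substance looks harmless alone.

At doses like yours, soluble silver complexes that work in water appear to lose most or all of their benefit in 10% DMSO. Support is limited and we don't know why, but you could redirect your chemistry away from an effective parent.

Matching the solvent doesn't neutralize it, so that conclusion wouldn't follow. Test the parent in sterile water against a concurrent infected water sham, and keep its DMSO arm only as a bridge. Add 25 µmol arms if possible, because the solvent's effect seems to depend on dose. If the parent's benefit shrinks in DMSO, describe its comparison with the derivative as one of formulations.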